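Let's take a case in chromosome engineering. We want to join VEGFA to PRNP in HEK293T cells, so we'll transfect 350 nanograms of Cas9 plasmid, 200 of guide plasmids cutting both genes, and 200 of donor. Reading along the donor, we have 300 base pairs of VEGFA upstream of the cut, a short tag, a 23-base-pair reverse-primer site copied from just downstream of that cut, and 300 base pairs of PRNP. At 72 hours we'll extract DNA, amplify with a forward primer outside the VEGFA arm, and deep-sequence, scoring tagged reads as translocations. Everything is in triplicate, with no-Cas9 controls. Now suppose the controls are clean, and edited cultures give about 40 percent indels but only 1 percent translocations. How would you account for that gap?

I'll start with what each outcome needs. An indel needs one cut and local end joining, which takes minutes to hours, with recutting until the target mutates. A translocation needs simultaneous breaks on chromosomes 6 and 20, typically micrometres apart, and donor-directed joining, mostly in S or G2. Each indel can also permanently remove a target.

Does the donor run out? Roughly, 200 nanograms is tens of billions of plasmids, or about 100,000 supplied per cell, so bringing the ends together is the likelier limit. The shared primer site gives similar amplicons, making fortyfold PCR bias implausible.

Could that 23-base site serve as a homology arm and insert the tag locally? It is short and followed by 300 bases foreign to VEGFA, so it should be inefficient. Even a few tenths of a percent would matter to the exact translocation figure, but it would add tagged reads, so it cannot explain their scarcity.

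I'd attribute the gap to fast local repair outcompeting rare joining between chromosomes. About 40 percent against 1 percent is reasonable, and doesn't suggest a failed experiment. Before quoting 1 percent as exact, I'd confirm the junction with primers outside both arms and compare cultures lacking the PRNP guide.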